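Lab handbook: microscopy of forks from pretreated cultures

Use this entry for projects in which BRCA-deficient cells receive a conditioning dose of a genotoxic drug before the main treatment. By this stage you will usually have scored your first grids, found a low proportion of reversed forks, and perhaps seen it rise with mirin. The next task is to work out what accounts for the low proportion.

1. Log any rescue as "mirin-sensitive." Conditioning can increase repriming, and mirin reduces detectable gaps and possibly promotes reversal, so rescue alone cannot demonstrate degradation. The redirection idea remains unproven.

2. Run matched fibers with and without mirin, because degradation needs its own measurement. For cisplatin, pulse IdU for 20 minutes and CldU plus drug for 60. Measure IdU on two-color fibers, expecting roughly 30% shortening in unconditioned, challenged deficient cells.

3. Spend microscopy time on conditioned and unconditioned cells, both deficient and proficient, all challenged without mirin. Proficient cells preserve reversed forks and so reveal changes in formation. Replicate well, since their response is modest.

4. Count daughter-arm gaps away from the junction and verify them with S1 nuclease, because repriming leaves these behind.

5. Manipulate PRIMPOL to test causation. Depletion should bring degradation back in conditioned deficient cells. Overexpression should add gaps and lower reversal in proficient cells.

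6. Read the assays together. Mirin rescue of both shortening and reversal supports degradation. Intact tracts, extra gaps and less reversal in proficient cells support reduced formation, although fibers miss short resection.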